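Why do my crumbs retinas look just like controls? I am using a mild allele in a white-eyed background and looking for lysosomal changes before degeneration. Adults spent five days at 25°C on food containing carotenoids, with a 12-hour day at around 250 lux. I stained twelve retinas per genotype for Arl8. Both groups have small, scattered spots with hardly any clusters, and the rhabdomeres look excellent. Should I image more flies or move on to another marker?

The scattered spots in your controls are the clue. Arl8 compartments normally form rows near the rhabdomere bases, but they do so reliably only with bright days. Missing rows and rare clusters suggest too little light, and 250 lux may be about tenfold too low. The mutant defect also needs light, probably because rhodopsin turnover loads the lysosomes, so more flies are unlikely to help.

1. Set 2,100–2,500 lux at the vials for 12 hours, followed by 12 hours of darkness. Keep your food and temperature. This mutant stays intact for ten days on that cycle. Continuous light erases the difference by making controls cluster.
2. Expose adults for five days. Dissect about six hours after lights-on, processing the genotypes side by side.
3. Inspect controls for rows. If they remain absent and clusters are rare, recheck your lamps. If large clusters are common, look for excess exposure or light leaks at night.
4. Verify intact mutant rhabdomeres with phalloidin.
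5. Outline longitudinal ommatidia in a channel other than Arl8, using slices at least 1 µm apart. Detect spots at least five standard deviations above the region's mean intensity.
6. Average size and intensity per stack, and divide by that experiment's control mean. Stacks from one retina are not independent. Expect larger, brighter mutant spots, with no useful difference in number or aspect ratio.
7. Include siblings kept dark or reared without carotenoids, in which the increase should vanish.

These settings rest on one allele in one laboratory, and failure in dim light is an inference, so let your control pattern guide a pilot. Calibrate afresh for different lamps, pigmented eyes or other mutants. Some mutants degenerate within ten days at 1,200–2,000 lux despite dark nights, while some show other endolysosomal defects in room light. Finally, enlarged compartments alone do not prove impaired degradation or explain later degeneration.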